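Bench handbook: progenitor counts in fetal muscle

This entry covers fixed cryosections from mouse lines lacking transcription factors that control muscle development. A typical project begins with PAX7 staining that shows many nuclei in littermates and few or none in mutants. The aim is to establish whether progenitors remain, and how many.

1. Test detection in residual mutant muscle. Mutant cells may make less PAX7, so bright controls cannot validate a zero.
2. Before blocking, try −20°C acetone for 10 minutes and air-dry for 10 minutes, because citrate and Triton can miss weak nuclei.
3. Compare acetone, citrate and their combination on adjacent sections with no-primary controls, since acetone's benefit is not well established.
4. Stain both genotypes with the mutant's best treatment, so counts are comparable.
5. Report blanks as "not detected" until sensitivity and independent markers are checked, because unstained cells may remain.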